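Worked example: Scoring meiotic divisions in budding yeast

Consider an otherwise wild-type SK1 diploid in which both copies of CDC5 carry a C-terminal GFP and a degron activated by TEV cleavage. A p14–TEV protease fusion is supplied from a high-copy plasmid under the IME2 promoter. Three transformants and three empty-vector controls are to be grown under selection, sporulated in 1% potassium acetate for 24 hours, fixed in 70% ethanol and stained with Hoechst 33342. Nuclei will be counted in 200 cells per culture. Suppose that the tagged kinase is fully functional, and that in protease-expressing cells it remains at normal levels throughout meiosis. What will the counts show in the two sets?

The obvious expectation is that both sets will complete meiosis. Losing Cdc5 would stall cells before they finished the first division, but here the kinase remains functional and at normal levels, so the degron has not produced a depletion.

Could abundant TEV protease disrupt the divisions by itself? It would have to cut a necessary yeast protein or impose a serious burden on the cell. However, TEV protease recognises a stringent seven-residue sequence, and budding yeast tolerates its expression well. The IME2 promoter also confines strong expression to meiosis, sparing the cells during growth, and the controls share the burden of a high-copy plasmid and selection. There is no good reason to expect a block from the protease.

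The first expectation therefore holds. By 24 hours, most cells in both sets, roughly 70–90% for healthy SK1 cultures, will have four nuclei, with a minority having one or two. The protease transformants and empty-vector controls will be alike within ordinary variation between cultures.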